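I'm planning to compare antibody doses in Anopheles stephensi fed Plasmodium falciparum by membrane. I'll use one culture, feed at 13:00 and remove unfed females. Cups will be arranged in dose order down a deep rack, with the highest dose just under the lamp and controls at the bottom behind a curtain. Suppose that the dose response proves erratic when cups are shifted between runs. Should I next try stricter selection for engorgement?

Your doses follow a physical gradient, and moving cups changes where they fall on it. Tightening the selection helps only if position acts through the amount eaten. If it affects the outcome in some other way, you will discard animals and keep the error.

On this rack I would suspect illumination. Shaded controls might be more infected and the brightest cups less so, exaggerating the dose response. Rearranging them could then weaken it, making a consistent antibody seem unreliable.

My reason is that An. coluzzii kept dark from a few hours before a meal until morning show greater oocyst prevalence and intensity, although feeding time and meal size are alike. The cause is unknown, and neither your species nor partial shade is established to behave that way.

So equalise light first. Darken every cup for three hours beforehand, feed under foil, and use identical opaque containers for about 18 hours afterwards. To test the suspicion, split antibody-free females from one cohort between dark and lit cups in one incubator over several feeds, checking meal size in a subsample. If it's right, the dark cups should carry more oocysts.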